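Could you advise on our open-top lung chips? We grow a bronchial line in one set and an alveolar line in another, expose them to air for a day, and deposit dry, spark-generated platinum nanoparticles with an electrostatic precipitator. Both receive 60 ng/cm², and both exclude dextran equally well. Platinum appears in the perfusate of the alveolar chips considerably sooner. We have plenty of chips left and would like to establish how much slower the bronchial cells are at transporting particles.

Your particles arrive dry, so the only liquid they enter is whatever each epithelium has maintained overnight. Its depth can differ severalfold between lines. A deeper film dilutes the platinum and lengthens its journey, and neither your deposition figure nor dextran exclusion would reveal that.

Start with about ten spare chips per line that have had no apical assay liquid. At the usual exposure time, pipette off their surface liquid without rinsing. Depth in µm is 10 × volume (µL) / area (cm²). Below about 10 µm, use confocal imaging or report an upper bound. At your dose, the starting concentration in µg/mL is 600 divided by that depth.

Then repeat the exposure. At early and late times, assay perfusate, two pooled apical rinses, and cells separately, checking the total against deposition. If the chips with deeper liquid hold platinum in the rinses longer and eventually catch up, suspect the film.

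Depth is a plausible but unproven cause of such delays. Equalize it, recheck dextran exclusion, and see whether the lag survives before calling the bronchial cells slower.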